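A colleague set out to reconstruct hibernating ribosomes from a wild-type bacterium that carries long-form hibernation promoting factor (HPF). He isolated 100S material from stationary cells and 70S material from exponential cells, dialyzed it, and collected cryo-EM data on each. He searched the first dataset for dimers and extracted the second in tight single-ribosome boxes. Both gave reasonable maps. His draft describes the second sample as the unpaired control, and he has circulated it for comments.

The description of the control is not yet supported. Tight boxes yield a single-ribosome map even when a partner lies just outside them, and sedimentation only establishes what the particles were during the spin. Because long HPF is a dimer, a 70S ribosome carrying it has an unused binding domain that probably recruits another ribosome later. True 100S particles can thus be plentiful in exponential-phase material.

He should reopen the full micrographs and tally pairs (D) and singles (M) in a subset from each sample, reporting 2D/(2D+M) as the on-grid fraction of dimerized ribosomes. Support for this effect comes from a narrow range of conditions, so his own tally matters.

He should then extract the pairs in larger boxes, picking manually if the software centers them poorly, and establish whether a 30S–30S contact recurs. If source-labeled dimers from the two samples intermingle in joint classification, he can pool them for masked refinement and may gain many particles. Any claim that needs a dimer-free control calls for a strain without HPF or its C-terminal dimerization domain.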